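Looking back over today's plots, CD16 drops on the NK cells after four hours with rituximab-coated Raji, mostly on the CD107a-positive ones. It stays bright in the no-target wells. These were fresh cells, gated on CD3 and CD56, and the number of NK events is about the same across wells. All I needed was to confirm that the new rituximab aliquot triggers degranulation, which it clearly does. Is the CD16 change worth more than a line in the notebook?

No, a line is enough. Activated NK cells shed CD16 through the protease ADAM17, with some internalisation too, so losing it mainly on the CD107a-positive cells is just what you'd expect from working rituximab. Bound antibody can also partly block staining by clones such as 3G8. With bright no-target controls and steady NK counts, there's nothing to chase.

I'd write: "New rituximab aliquot (lot, concentration) triggers NK degranulation against Raji at 4 h. CD16 reduced mainly on CD107a+ cells, consistent with activation-induced shedding."

Keep gating on CD3 and CD56 in future runs, since a CD16-positive gate would discard your best responders.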